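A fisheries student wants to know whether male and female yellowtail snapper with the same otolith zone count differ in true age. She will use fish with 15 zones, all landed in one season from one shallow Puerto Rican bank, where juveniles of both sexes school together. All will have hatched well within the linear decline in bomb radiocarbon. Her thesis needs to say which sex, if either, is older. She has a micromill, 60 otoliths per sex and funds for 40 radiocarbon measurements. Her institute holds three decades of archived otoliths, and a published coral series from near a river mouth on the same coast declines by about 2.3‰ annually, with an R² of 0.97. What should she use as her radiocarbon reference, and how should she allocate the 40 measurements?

My first worry is the coral. River water can shift local radiocarbon, so a tight fit near a river mouth doesn't show that the series represents the bank. Conventional age validation needs a well matched reference because it converts each core into an absolute hatch year. That would argue for spending measurements on known-age fish from the archive.

But she needs only a difference between sexes. They were landed in one season, and their juveniles school together, so their cores should record the same water. Any constant offset from the coral cancels. A different slope would change the size of the gap in years, but not its sign: during the decline, the sex with more core radiocarbon hatched earlier and is older. An archive series would refine a conversion her conclusion doesn't depend on, while weakening the comparison it does depend on.

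Could sex affect the cores some other way? Diet and metabolism contribute some otolith carbon, but most comes from seawater, and reported values are corrected for fractionation. Milling into later growth matters more, since adult growth or habitat could differ by sex, so she should take the same region within the first zone, blind to sex.

That leaves precision. If I assume a scatter of 5‰ between measurements, 20 per sex gives a standard error of about 1.6‰ on the difference, or 0.7 years at the coral's slope. She could reliably detect about two years. Pooling cores in threes would use all her fish, average down individual variation and supply more carbonate, though instrument error would remain. She would lose individual ages, which she doesn't need.

I'm confident in the design, though a small gap may remain unresolved. She should use the published coral slope as an approximate scale, spend nothing on a new reference, and measure 20 pools per sex, each containing equal masses from three randomly assigned cores. The sex with higher radiocarbon is older, provided the confidence interval on the difference excludes zero.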